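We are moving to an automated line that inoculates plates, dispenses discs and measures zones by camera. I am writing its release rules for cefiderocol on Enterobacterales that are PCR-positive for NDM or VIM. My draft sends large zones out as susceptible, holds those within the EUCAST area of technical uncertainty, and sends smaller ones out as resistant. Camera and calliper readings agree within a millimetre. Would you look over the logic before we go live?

Remove automatic release of resistant results, and route every zone within or below the area of technical uncertainty (ATU) to broth microdilution. Your camera measures accurately, but the zone itself can mislead in metallo-β-lactamase-producing Enterobacterales. Cefiderocol uptake depends on available iron, and agar, disc brand and borderline MICs probably combine to make susceptible isolates look resistant. With some materials, this affects most results below the ATU.

Build the workflow as follows.

1. Let the software release only susceptible zones outside the ATU. All others should display "pending" and generate an MIC order.
2. Run that order in iron-depleted, cation-adjusted Mueller-Hinton broth. A validated commercial equivalent is acceptable once you have reviewed EUCAST's product warnings.
3. Use 5 × 10⁵ CFU/mL, with incubation in air at 35 ± 1°C for 18 ± 2 hours.
4. Record the first well with a button under 1 mm or just faint haze, or follow the manufacturer's endpoint.
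5. Have the MIC set the final category, with ≤2 mg/L susceptible and higher values resistant, according to your current table. Export only final categories to the antibiogram.

Before launch, test local isolates both ways and tabulate MIC categories above, within and below the ATU. Categorical agreement, meaning matching categories over all isolates, should reach 90%. Document how you counted ATU zones. Major errors, meaning false resistance over MIC-susceptible isolates, should not exceed 3%. Also calculate very major errors as false susceptibility over MIC-resistant isolates, remembering that a handful of resistant isolates gives little assurance. Ask a reference laboratory to examine some discordant pairs, since commercial MIC panels make mistakes too.

The evidence comes from a narrow range of materials and strains, so your plates may perform differently. Enable automatic resistant reports only if your comparison supports them. If most isolates end up held, skip the disc and begin with microdilution.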